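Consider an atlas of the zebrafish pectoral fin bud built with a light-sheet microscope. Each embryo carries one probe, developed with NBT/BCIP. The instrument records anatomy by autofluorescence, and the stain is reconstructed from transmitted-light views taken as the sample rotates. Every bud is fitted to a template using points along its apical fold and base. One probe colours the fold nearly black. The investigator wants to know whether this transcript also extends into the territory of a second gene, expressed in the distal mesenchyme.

The nearly black fold is also the structure that guides the fitting. Dense precipitate blocks autofluorescence, so the fold drops out of the anatomical image just where landmarks are needed. One might expect points placed beneath it to push its signal outward and leave a gap. Expect the reverse: fold signal maps into the mesenchyme and falsely overlaps the second gene. A simple overlay therefore cannot answer the question.

1. Image a series of development times. For probes that remain chromogenic, choose a depth that shows the pattern without making holes in the anatomy.
2. Detect the strong fold transcript with a peroxidase-linked antibody and fluorescent tyramide. This is the most useful change, because it keeps the fold visible. Omit glutaraldehyde from these embryos to limit background.
3. Make the template from unstained embryos of the same stage, fixed in 4% paraformaldehyde with 0.2% glutaraldehyde to brighten their autofluorescence.
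4. Set landmarks on the fold, at the body junction and at proportional distances along the fin axes. Fit a thin-plate spline to the anatomy, inspect its agreement with the template, and apply that warp to the signal.
5. Combine about four or more buds per unfamiliar pattern. A voxelwise median gives a conservative domain, while a mean shows more of its extent but favours dark specimens. An error common to all buds survives both.
6. Map markers known to be confined to the fold and to the adjoining mesenchyme. Their overlap estimates the error, and any overlap of similar depth is unresolved.

Evidence for the benefit of tyramide is limited and qualitative, so use the last step to judge it on your instrument. Even fluorescent maps cannot reliably separate touching layers. Decide whether the transcript enters the mesenchyme from unwarped images, sections or double labelling of one fin.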